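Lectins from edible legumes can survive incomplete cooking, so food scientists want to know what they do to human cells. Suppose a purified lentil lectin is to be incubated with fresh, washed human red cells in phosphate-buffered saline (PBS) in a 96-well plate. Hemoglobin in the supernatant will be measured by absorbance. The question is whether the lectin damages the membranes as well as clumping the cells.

The hemoglobin in each supernatant comes from two sources: cells lysed by the lectin and cells that would have lysed anyway. The second source need not be constant. In one microplate assay, fresh human red cells are reported to lyse noticeably in PBS alone, with the implication that fewer do so when bovine serum albumin (BSA) is present. A lectin that reduced this background while lysing some cells itself could read the same as PBS and be wrongly cleared. Simply switching to a BSA zero is risky too, because protection might be peculiar to albumin, making a harmless lectin look damaging.

Put 5 × 10^7 cells in 100 µL with 1 µM lectin for 1.5 h at 37°C. On the same plate, include PBS alone, BSA in PBS, time-zero wells and full-lysis wells. This recipe is workable, though it has not been shown to outperform a PBS control alone. No BSA concentration is established, so begin at 1 µM in the lectin's buffer. Pellet the cells and read the supernatants.

Include a binding-defective mutant or competing sugar if available. About 60 mM sugar reduces release by at least one hemolytic sugar-binding protein, making that a reasonable concentration to try. Add it to the baseline wells too, since it could alter background. A drop with a mutant supports real activity, but a partly active mutant cannot define zero.

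Read the controls first. If all negatives are high, check the buffer, cells and plates. If PBS and BSA agree near time zero, use either. If they differ, a lectin clearly above both is hemolytic.

When PBS exceeds BSA and the lectin reads no higher than PBS, repeat with triplicate wells of an unrelated inert protein at 1 µM. If it lowers background as much as BSA, use the protein control as zero. Otherwise report both baselines, and call the lectin hemolytic only if lysis rises with dose or falls specifically with the sugar or mutant.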